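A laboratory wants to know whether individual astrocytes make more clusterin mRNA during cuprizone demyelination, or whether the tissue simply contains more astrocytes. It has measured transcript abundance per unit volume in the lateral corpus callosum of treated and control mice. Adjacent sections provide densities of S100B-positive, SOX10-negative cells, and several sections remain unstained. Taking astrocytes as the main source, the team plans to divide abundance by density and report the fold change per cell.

The denominator comes from lateral callosum, where something like a third of astrocytes can lack S100B. Its effect follows from how a count arises.

A cell is counted only if it stains. With true density N and labeled fraction c, the observed density is cN. For transcript abundance T, apparent expression per cell is T/(cN). Dividing treated by control gives:

Apparent fold change = true fold change × c(control)/c(treated).

The error cancels only when coverage is equal. If existing astrocytes merely switch on S100B, expression per cell appears to fall, however accurate the segmentation.

We must therefore estimate c in each group. Stain the remaining sections for GFAP, S100B, SOX10 and DAPI, and sample matched lateral positions. Labeled SOX10-negative cells carry GFAP alone (G), S100B alone (S) or both (B). Some unknown number of astrocytes, U, carry neither, so:

c(S100B) = (S+B)/(G+S+B+U), and c(GFAP) = (G+B)/(G+S+B+U).

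Setting U to zero gives measurable upper bounds. Build the denominator from the marker with high, similar values across groups, probably GFAP here. Because U may also change, confirm the result with locally validated ALDH1L1.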